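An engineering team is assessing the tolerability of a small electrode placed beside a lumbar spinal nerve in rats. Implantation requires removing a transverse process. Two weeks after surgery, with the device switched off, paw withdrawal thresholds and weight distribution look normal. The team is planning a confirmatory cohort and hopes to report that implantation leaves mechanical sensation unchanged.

**What could these measurements miss?**

They could miss hyperalgesia. After nerve exposure and bone removal, a rat may stand normally and begin withdrawing at the usual force, yet react excessively to stronger ones.

**What should the team measure?**

They should test both hind paws before implantation and at two weeks, alongside age-matched naives. Ascending filaments from about 0.008 to 100 g are applied five times each, at least five seconds apart. Responses score 0 (none), 1 (contraction), 2 (withdrawal), 3 (moving away) or 4 (licking or biting). They then integrate max(mean score − 1.2, 0) over force, from where that paw's preoperative mean reached 1.2 to the strongest filament. Hyperalgesia is endpoint area minus preoperative area, floored at zero.

**When is a claim of recovery justified?**

The confidence interval for the implanted-side excess over naives must exclude a meaningful increase, judged from naive retest variability. Flooring inflates even naive scores, so signed changes also need inspection. The evidence comes from sham surgery and is limited and inconsistent between labs, so the team must check whether it applies to implants.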